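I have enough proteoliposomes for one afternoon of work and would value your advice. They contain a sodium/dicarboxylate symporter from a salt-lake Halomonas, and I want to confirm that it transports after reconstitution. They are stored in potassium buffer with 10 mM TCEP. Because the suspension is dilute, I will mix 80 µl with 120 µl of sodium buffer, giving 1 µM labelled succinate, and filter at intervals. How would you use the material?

Exchange the storage buffer before you measure anything. Pellet and wash the liposomes, then freeze, thaw and extrude them in potassium buffer without TCEP so that the interior exchanges too. If they need a reductant, use β-mercaptoethanol or keep TCEP at or below 0.5 mM.

Direct mixing would carry over 10 × 80/200 = 4 mM TCEP, a 4,000-fold excess over succinate. TCEP bears three carboxylates and, despite its size, can inhibit a transporter that recognises two. You could see almost no uptake from perfectly good protein. Any other millimolar ingredient with several acidic groups deserves the same suspicion.

Spend most of the washed material on a time course, with protein-free liposomes alongside. Use the rest for initial rates after adding back 0.5 mM TCEP, 4 mM TCEP or 4 mM β-mercaptoethanol, all at identical pH, sodium and potassium. That checks your protein's tolerance, which cannot be assumed from the single transporter behind this advice. If only TCEP inhibits, see whether more succinate overcomes it before describing it as a competitor.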